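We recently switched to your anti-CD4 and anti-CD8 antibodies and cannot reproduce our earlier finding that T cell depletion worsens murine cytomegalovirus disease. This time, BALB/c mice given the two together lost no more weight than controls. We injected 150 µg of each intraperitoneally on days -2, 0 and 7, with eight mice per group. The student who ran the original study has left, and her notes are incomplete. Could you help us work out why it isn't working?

Your regimen should normally deplete well, so my first suspect is a weaker virus challenge. Salivary gland MCMV is much more virulent than tissue culture virus, and stocks vary. If controls also lost less weight than before, retiter and pilot three doses in age-matched mice.

Incomplete depletion, including a problem with our antibodies, is next and the quickest to check. Stain blood using noncompeting clones (RM4-4 if you injected GK1.5, plus anti-CD8β), expecting over 95% depletion. If it falls short, try 250 µg twice weekly and send us the lot numbers and plots. Compare any leftover original antibody alongside.

Early weight loss is largely T cell independent, so maintain depletion, follow mice to day 21 and titer lungs and salivary glands.

Animal facility and ordering records may reveal the original conditions, including whether she depleted subsets separately. Removing both can be milder than removing either, possibly because the remaining subset causes damage. This varies between models and may not hold for MCMV, so check by adding single depletions to your repeat.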